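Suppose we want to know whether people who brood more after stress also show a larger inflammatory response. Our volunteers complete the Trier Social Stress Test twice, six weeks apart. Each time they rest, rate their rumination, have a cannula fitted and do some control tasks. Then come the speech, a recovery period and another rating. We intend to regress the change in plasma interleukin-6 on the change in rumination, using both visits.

The standard predictor is the final rating minus the resting one, and its weakness is that it includes everything that happened before the speech. Scores can slide during those preliminaries. Someone who drifts down and is then pushed back up gets a zero in your regression.

Repetition makes this pressing. Among high ruminators, expect reliable increases in perhaps four in ten at first and hardly anyone on return, when a third may finish reliably lower. Pulse, stress and negative affect can rise both times, so they will give you no warning.

Collect another rating immediately before the stressor, keeping the early one because it follows rest, as the final one does. For each visit and trait group, divide the change from each baseline by SD × √(2 × (1 − r)), using the baseline standard deviation and scale reliability, fixed across visits. Count scores beyond +1.96 and −1.96 separately, and inspect the means.

If neither baseline reveals a response, that visit's slope says little about induced rumination. The early slide is unconfirmed for second visits alone, so look for it in your own ratings before fitting anything.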